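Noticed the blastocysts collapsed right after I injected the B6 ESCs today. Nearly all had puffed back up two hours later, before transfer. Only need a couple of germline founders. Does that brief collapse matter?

No, brief collapse is normal. The pipette breaks the trophectoderm seal, fluid escapes, and the cavity refills once it reseals. Re-expansion within two hours is a good sign of viability, and even blastocysts that are still collapsed at transfer often implant, so keep those next time unless they are visibly lysed.

There is nothing to change or repeat now. Getting your founders depends much more on the quality and karyotype of the ES clone.

- Expect pups about 17 days after transfer into 2.5 dpc recipients. Have a foster mother available if you can, in case a small litter needs a caesarean.
- Score coats at around 10 days, assuming the host colour differs. With a male line, keep the best three or four males, ideally over 50% ES-derived.
- Mate them at seven to eight weeks, each with two females. If you used albino B6 hosts, albino B6 females reveal transmission as pigmented pups and preserve the background.
- Genotype the ES-derived pups, since only half will inherit a heterozygous allele.

If a male gives no ES-derived pups in three or four litters, move on to the others, and if none transmits, inject an independent clone.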